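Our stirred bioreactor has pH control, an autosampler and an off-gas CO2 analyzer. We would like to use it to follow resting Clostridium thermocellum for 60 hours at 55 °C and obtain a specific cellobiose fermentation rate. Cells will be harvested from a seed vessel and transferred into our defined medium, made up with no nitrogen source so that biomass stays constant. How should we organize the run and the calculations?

Change the medium first. Nitrogen-starved cells tend to quit after roughly a day, leaving about half their sugar. The suspected cause is loss of ammonium as a glycolytic enzyme activator, which pH control would not remedy.

Restore normal urea and make sulfur the limiting nutrient. Leave out sodium sulfate, exchange other bulk sulfates for chlorides, and lower cysteine tenfold to 0.01 g/L. Trace metal sulfates can stay. With so little reductant, use oxygen-free sparge gas and check the tubing for leaks.

Load anaerobically washed cells at OD600 0.6 to 0.7 and start the clock when they level off, around 1.3 to 1.5. CO2 cannot reveal unfermented glucose, so analyze the liquid for both sugars, ethanol, acetate and lactate. Using molar concentrations, calculate:

Specific rate = (cellobiose consumed − ½ glucose released) / (biomass concentration × interval length).

Give a value for each interval, since activity drops rapidly at 55 °C. The recipe has had limited testing, so verify in your vessel that fermentation continues through day two without further growth.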